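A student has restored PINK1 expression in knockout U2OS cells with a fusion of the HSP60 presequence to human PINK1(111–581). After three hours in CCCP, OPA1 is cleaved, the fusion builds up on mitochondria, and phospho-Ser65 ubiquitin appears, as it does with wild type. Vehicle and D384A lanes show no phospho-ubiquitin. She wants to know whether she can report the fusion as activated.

Report it as activated, and quantify as usual. Band intensity reflects product per mitochondrion multiplied by material loaded. Dividing by a mitochondrial loading control removes the second factor, so relative signal = (phospho-ubiquitin/loading control) ÷ (that ratio in depolarized wild type).

Product, in turn, requires active kinase. Accumulated PINK1 can stay silent when a direct outer membrane anchor bypasses the TOM import complex, or when truncation cuts past Ile111. Her presequence delivers the intact fragment through TOM, so neither applies. Retargeting results vary between labs, so she should check that hers repeats.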